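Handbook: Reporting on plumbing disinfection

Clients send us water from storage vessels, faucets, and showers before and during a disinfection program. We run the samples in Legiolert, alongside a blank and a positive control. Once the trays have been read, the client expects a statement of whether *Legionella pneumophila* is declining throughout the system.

1. Hold all trays back from disposal. Other bacteria colonizing one fixture can mimic persistent treatment failure, even when neighboring fixtures give genuine positives.
2. Pick positive wells of both sizes at random from every tray for species-specific PCR, working at BSL-2. Controls cannot reveal what these wells contain.
3. Accept a count only when every tested well confirms, stating how many were tested. Any failure casts doubt on the rest, so test them and recalculate, or mark the tray unquantifiable.
4. Assess disinfection from confirmed counts alone, since interference recurs across visits.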